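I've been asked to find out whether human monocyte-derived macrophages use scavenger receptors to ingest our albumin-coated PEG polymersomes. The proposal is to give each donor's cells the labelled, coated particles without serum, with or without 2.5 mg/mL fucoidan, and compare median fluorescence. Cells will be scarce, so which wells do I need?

I should include uncoated particles, with and without that same dose, for every donor. High-dose fucoidan increases uncoated polymersome uptake in serum-free RAW 264.7 cells. Whether primary macrophages do this is unknown, and these wells will check mine.

If uncoated uptake climbs, a coated decrease supports a route that depends on the coating, but a steady or higher coated signal cannot exclude receptors. If it stays put, I can read the assay normally. If it drops, albumin alone cannot explain inhibition. I'll budget cells for all four conditions.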